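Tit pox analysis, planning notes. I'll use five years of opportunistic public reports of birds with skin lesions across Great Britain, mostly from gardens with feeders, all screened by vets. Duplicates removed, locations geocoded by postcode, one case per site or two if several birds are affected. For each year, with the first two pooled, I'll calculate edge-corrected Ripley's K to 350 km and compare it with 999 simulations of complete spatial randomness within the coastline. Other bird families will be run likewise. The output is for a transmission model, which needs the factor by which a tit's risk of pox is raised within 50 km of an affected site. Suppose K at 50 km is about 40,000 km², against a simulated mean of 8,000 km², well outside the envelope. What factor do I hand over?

Dividing 40,000 by 8,000 gives five, meaning that a reported case has five times as many reported neighbours within 50 km as uniform scattering would give. To call that risk, I need tits and their chance of being reported to be spread evenly across Britain.

They aren't. My simulations put points on Highland moors as readily as in Surrey suburbs, whereas a real report needs tits, usually a feeder, and someone watching. That unevenness is in the observed K alone, so it doesn't cancel, and neither vet screening nor edge correction removes it. Could it be large enough to matter? At a rough estimate, the concentration of people alone could give a two- to fourfold excess at 50 km, before allowing for regional reporting habits. That could be much or even most of my five, though real clustering may remain.

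Counting two cases at one site also adds pairs at zero distance, mixing spread within gardens with spread between them. This is probably a smaller effect unless reports are few, and using one point per site removes it.

Running other families against the same uniform null doesn't correct anything, although similar clustering there would point to shared reporting bias.

I shouldn't hand over five, and these figures yield no defensible replacement. I need control sites from the same reporting process and years, ideally reports of tits with other conditions, or else participating gardens known to have tits. I would compare case and control K functions by random labelling, then model the odds of pox against being within 50 km of an earlier affected site, allowing for region and year. That estimate, probably well below five, is the one to pass on with its interval.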